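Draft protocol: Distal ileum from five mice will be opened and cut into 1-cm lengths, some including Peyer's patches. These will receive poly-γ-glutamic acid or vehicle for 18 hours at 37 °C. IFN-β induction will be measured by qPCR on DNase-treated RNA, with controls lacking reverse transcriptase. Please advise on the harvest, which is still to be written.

Comments: Genomic DNA is the familiar worry with this intronless gene, but your digestion and controls cover it.

More consequential is the long interval in which the specimen can come apart. Collecting its largest remnant then omits whatever was concentrated in the pieces. Protein chemists meet this when a digested complex sediments normally although a heavily labelled fragment has stayed atop the gradient, uncounted.

Your segments will shed villi into the medium. The evidence is limited, but with this agonist those villi can account for all detectable induction. The wall would supply normal reference signals while suggesting that nothing happened. Please add these steps:

1. Match treated and control lengths within each mouse for patches, as villi from patch-bearing lengths can respond more.
2. Harvest on ice, saving the medium and cold PBS rinses of tissue and well with a wide-bore tip.
3. Pellet the villi, provisionally at 500 × g for five minutes at 4 °C. Confirm recovery microscopically in a pilot.
4. Lyse the pellet at once, and analyse the wall as a separate sample.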